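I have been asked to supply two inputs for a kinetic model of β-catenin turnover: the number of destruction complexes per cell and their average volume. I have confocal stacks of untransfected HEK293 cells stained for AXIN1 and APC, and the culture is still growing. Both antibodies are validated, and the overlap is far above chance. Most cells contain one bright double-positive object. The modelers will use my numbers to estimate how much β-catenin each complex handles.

Before I hand over a number, I need to know what that object is. HEK293 cells constitutively make adenoviral E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically one per cell and 1–4 µm wide. Leaving the cells untransfected gives me no protection. Nor do my controls, since the proteins really are together. I could end up assigning all turnover to one huge body that is not known to degrade β-catenin.

Labs differ in how clearly they see these bodies, so I will count them in our stock. A location beside the nucleus proves nothing alone, which means I need new coverslips.

1. I will co-stain E1B-55k with AXIN1 and APC, using direct conjugates if the hosts clash. This matters most.
2. I will set its threshold on cells lacking it, segment in three dimensions and fill enclosed holes, because E1B-55k forms a shell around the core. My resolution and registration error will set the margin. This rule has not been benchmarked, so I will inspect the overlays.
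3. I will list objects overlapping the mask separately, whatever their size, and exclude them before thresholding dimmer foci.
4. I will run two independent E1B-55k siRNAs and a control, with an immunoblot at about 72 hours. Most aggregates should disperse if they depend on it. Any leftover rods get masked too.
5. I will report aggregates, remaining foci and diffuse signal for at least 100 cells per condition.
6. I will repeat the measurement in an unrelated line with intact WNT signaling and no E1B-55k.

The model inputs should come from that last line, because masking cannot give sequestered protein back to the cytoplasm. Even there, I must tell the modelers that foci are only candidates and that native complexes may be too small for confocal imaging to resolve.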